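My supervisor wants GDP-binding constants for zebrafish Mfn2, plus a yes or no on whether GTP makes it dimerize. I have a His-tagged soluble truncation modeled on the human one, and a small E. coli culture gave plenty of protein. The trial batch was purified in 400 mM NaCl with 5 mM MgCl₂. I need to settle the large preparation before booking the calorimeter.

First I need to know whether the trial batch already contains nucleotide. Human truncated MFN2 prepared this way retains it from the host and is mainly dimer, which hides both binding sites and GTP-driven assembly. That knowledge rests on one human construct and its mutants, so I can't assume the fish protein follows suit.

I'll denature a sample and run the supernatant on ion-pair reversed-phase HPLC at 254 nm against GDP and GTP standards. Sizing alone would miss loaded monomers. If the sample is empty and monomeric, my buffers can stay.

If it is loaded, I'll drop magnesium and increase salt together to encourage release. That means 1 M NaCl from cell breakage through nickel elution, followed by a night of dialysis against 800 mM, all at 4 °C and pH 7.5. The final gel filtration brings in 150 mM KCl and 5 mM MgCl₂.

Then I'll repeat the HPLC and check the mass. An emptied GTPase may be unstable, so I also need to see it stay soluble and unaggregated for the length of a titration.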